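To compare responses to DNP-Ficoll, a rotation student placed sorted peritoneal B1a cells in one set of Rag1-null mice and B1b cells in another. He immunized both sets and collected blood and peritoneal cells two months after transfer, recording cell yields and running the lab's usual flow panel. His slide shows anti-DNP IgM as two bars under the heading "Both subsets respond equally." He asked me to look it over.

The heading is premature, because the B1a bar may include antibody from B1b cells that emerged after transfer. Correcting for total B cells would leave that hidden. For every mouse, multiply live lavage yield by the fractions of live cells that are CD5-positive B1 and CD5-negative B1. Graph anti-DNP IgM against each count, keeping the groups distinguishable. If it tracks B1b number within both groups better than total B1 number, CD5-negative cells may drive the response. Such mixing has limited support and is not seen by every lab, so verify it in your recipients before rewriting the slide.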